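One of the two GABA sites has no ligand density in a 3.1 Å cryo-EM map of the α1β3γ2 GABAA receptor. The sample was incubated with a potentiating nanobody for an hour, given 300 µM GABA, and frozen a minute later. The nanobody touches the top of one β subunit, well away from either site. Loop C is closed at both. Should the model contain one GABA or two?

Such maps can arise when a potentiator arrives first and tilts the subunit it touches, shutting that subunit's distant loop C over an empty pocket. Even normally saturating GABA may then be locked out. Check whether the contacted β subunit carries the vacant site's lid, and model only the GABA you see. Then make matched grids with GABA added first. If the density appears, that supports blocked entry. If not, examine competition, negative cooperativity and local resolution. Evidence for this mechanism is thin, and missing density still allows low occupancy.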